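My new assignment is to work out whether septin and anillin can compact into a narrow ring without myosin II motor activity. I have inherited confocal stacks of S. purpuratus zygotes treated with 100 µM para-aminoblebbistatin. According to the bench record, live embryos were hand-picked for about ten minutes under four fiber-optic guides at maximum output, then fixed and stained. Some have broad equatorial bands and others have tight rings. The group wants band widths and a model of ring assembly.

I cannot build the model until I know that myosin was still inhibited at fixation, and the picking step puts that in doubt. The drug is known as photostable, yet 5–7 minutes of such light can restart constriction without washout. Those tight rings may simply be recovering furrows. Measuring them could lead me to claim motor-independent compaction in cells whose motors were working. Dropping them would also bias the answer, so I need fresh material.

I will keep a new treated culture under foil, judge timing from solvent controls, skip the picking, and fix under dim light. Only those embryos will supply widths for the inhibited condition. I expect broad bands of clusters there.

I will also give a small aliquot the old lighting, monitor its temperature, and fix it alongside dark siblings held equally warm. Rings confined to the lit aliquot would point to our handling. This check matters because the evidence for release is only qualitative, and lamp heat has not been ruled out as a contributor.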